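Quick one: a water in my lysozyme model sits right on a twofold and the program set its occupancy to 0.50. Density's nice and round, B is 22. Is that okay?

Yes, that's correct. A water on a crystallographic twofold is its own symmetry mate, so the calculation counts it twice at the same spot. An occupancy of 0.50 therefore describes a fully occupied site. Round density and a B of 22 are just what you'd expect for a well-ordered water, and such sites are common in tetragonal lysozyme.

Leave it at 0.50 and carry on. If you move it during real-space refinement in Coot, check after the next refinement run that it is still on the axis with the same occupancy. Should the validation report list it as lying on a special position, that is only for information.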